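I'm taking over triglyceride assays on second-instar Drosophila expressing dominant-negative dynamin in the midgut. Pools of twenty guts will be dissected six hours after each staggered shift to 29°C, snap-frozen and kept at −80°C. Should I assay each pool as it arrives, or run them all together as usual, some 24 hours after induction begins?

A day's delay before reading a short-lived response gives me pause. Anaplasma counts come out low the next day because the bacteria's compartments have begun emptying from their host cells.

Such losses need biology to keep running. In living larvae, dynamin blockade piles up droplets by 3–6 hours, and they dwindle by 24, possibly as uptake fails. But my guts will spend the wait frozen, with transport and metabolism stopped. Tomorrow's assay will still report the six-hour gut.

I'll batch them. All pools, controls included, can be extracted together and read against one standard curve, which saves work and avoids differences between runs.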